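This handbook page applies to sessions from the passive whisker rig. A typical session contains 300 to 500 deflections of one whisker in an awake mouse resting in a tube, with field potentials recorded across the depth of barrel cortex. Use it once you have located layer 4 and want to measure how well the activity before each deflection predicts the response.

The usual first attempt pairs onset level with the ratio of 1–5 Hz to 1–50 Hz power. Expect that anesthesia-derived band to miss about a third of the predictable variance here.

1. Put aside 30% of trials, so that tuning cannot flatter the score.
2. Reduce the first 25 ms of the onset-subtracted layer 4 response to two principal components. One channel is enough, since others seldom add anything.
3. Calculate level as the last 10 ms prestimulus mean minus the mean 1000 to 200 ms before onset. Avoid zero-phase filters, which smear responses backward.
4. Vary the ratio's numerator, using two prestimulus seconds. **Try several lower limits from 1 Hz, and upper limits from 5 to at least 40 Hz.** This matters most, because the best band often extends past 20 Hz.
5. Predict component weights from level and ratio, choosing the band by five-fold cross-validation on training trials. Repeat for each session, because optima differ.
6. Report test variance explained for both bands, naming each. To guard against chance, require a gain above two resampling standard errors and no prediction after shuffling.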